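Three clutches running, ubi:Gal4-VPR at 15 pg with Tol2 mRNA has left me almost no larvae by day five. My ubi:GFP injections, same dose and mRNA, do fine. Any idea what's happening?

Gal4-VPR itself is very probably killing them. Expressed everywhere through Tol2, it can kill essentially every embryo at 15 pg, so injecting more won't help. Gal4's DNA-binding domain seems largely responsible, though the mechanism is unknown. Your healthy ubi:GFP fish largely clear the mRNA, DNA load and technique.

I'd start recloning now with QF-VPR (the QF DNA-binding domain fused to VPR), which is about as strong and much better tolerated, though it needs QUAS responders. Gal4FF and KalTA4 keep the Gal4 domain, so may not solve this. QF-VPR is still toxic at high levels, so titrate it. For a stable line, or if you need Gal4, use a tissue-specific or heat-shock promoter, remembering that hsp70l leaks a little. If drivers still cause trouble, put your gene directly under ubi.

Less likely, this prep is contaminated or more concentrated than you think. Make a fresh endotoxin-free prep, quantify it by fluorometry, and inject 1, 3 and 15 pg alongside the old prep, ubi:GFP and ideally a frameshifted driver in one clutch. Include transposase throughout, since the plasmid can look harmless without it. Count survivors daily through day five. If the fresh DNA is harmless at 15 pg, the prep was at fault. If both preps kill and the frameshift doesn't, blame the protein.

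Do the titration in a UAS reporter background if you have one, so you can see whether the surviving fish actually express, as there may be no dose that is both safe and useful. I wouldn't count on the current survivors as founders, since they probably carry little or silenced transgene. Even a dose tolerated by mosaics may give F1 carriers that die once every cell expresses it.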